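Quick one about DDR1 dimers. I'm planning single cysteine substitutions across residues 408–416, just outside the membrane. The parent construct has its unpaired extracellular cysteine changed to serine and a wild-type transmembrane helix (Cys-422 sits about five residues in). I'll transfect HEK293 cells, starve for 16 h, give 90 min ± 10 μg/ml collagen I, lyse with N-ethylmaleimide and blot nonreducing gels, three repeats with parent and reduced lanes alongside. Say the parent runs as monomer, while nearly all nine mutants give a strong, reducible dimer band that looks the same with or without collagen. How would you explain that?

A reducible dimer band needs two cysteines to meet and oxidise, so I'd first ask which ones are pairing. Native Cys-422 is a candidate, but it sits within the bilayer, where thiols ionise and oxidise poorly, and your parent contains it yet runs as monomer. To explain the result, nearly all nine substitutions would have to make it reactive or reach it from outside the membrane. That is conceivable for the closest position, but very unlikely across the series. Oxidation after lysis is also an unlikely source of such strong bands with N-ethylmaleimide present.

The other consideration is that disulfides accumulate, probably starting in the endoplasmic reticulum, and can trap brief contacts. Band strength could therefore overstate how much unmodified receptor is dimeric at any instant, and bonds already formed could hide a later movement caused by collagen. That limits quantitative claims, but efficient linking still means that these segments readily meet without ligand.

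I'd explain your result as DDR1 self-associating before it binds collagen, most likely as preformed dimers, with the engineered cysteines linking the two subunits. Nine residues cover about two and a half helical turns, so a rigid helical interface should give a periodic pattern of strong and weak positions. Linking at nearly every position instead points to a flexible segment, with the two copies held close by the neighbouring transmembrane helices. Collagen probably acts on existing dimers, for example by clustering them, which these gels would not show.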